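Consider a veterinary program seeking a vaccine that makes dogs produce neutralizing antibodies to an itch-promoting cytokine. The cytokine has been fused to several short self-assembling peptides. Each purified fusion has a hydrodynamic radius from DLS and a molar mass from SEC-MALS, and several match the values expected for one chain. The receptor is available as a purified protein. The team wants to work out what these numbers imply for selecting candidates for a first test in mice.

Begin with the equilibrium behind the data. If n monomers associate reversibly, the oligomer concentration is K[M]^n, where K is the association constant and [M] is free monomer. For a trimer, a tenfold fall in free monomer lowers the ratio of trimer to monomer a hundredfold.

Light scattering gives a weight-average mass. With monomer mass M1 and oligomer mass fraction f, this is M1[1 + (n − 1)f]. One percent trimer adds only two percent, within ordinary error. Crowded tissue might favor association, or the peptide might engage antigen-presenting cells. Neither is proven, but sizing tests neither. An apparent monomer can therefore be substantially more immunogenic than unfused antigen, and the procedure follows from this.

1. Exclude only for impurity, precipitation, low yield or lost native binding. Record size and keep monomeric fractions. Require assembly only for a defined particle product or oligomer-dependent epitopes.

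2. Simple dissociation obeys dR/dt = −koff × R, so ln(R/R0) = −koff × t, where R0 is the response R when dissociation begins. Multivalent attachment flattens this plot. Inject fusion and unfused cytokine over immobilized receptor at 200 nM for two minutes, follow SPR dissociation for fifteen, and repeat about six times. Slowing beyond the scatter is favorable, while its absence excludes nothing.

3. Lymph node signal reflects both arrival and clearance, so two curves can cross. If mice are available, inject comparably labeled fusion and unfused cytokine into opposite footpads and compare each animal's popliteal nodes for at least 72 hours.

4. These hints have slender support and no cutoffs. Combine them with prior evidence of peptide assembly and peptide diversity, include apparent monomers, and break ties toward small or shielded scaffolds.

5. Only immunization measures the desired outcome. Compare against unfused cytokine with the same boundaries, dose and adjuvant. Measure neutralization, cytokine titers and anti-scaffold titers, then check which screens, if any, agreed.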